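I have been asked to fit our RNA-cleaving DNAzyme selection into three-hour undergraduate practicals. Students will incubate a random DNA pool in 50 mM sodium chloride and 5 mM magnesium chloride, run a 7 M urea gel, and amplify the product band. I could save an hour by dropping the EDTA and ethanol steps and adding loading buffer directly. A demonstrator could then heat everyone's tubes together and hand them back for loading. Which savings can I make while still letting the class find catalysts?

Those two shortcuts together give me salty samples cooling in a queue. Within minutes, some guanine-rich strands will fold, and they will stay folded in the gel and can run with the product while uncut. If skipping the cleanup is indeed what lets such strands overrun a pool, my shorter protocol would invite it, and the class would celebrate a growing band with no catalysis behind it.

For an individual sequence, either leaving out salt or loading promptly prevents the false band. With an unknown pool and beginners at the pipette, I want both. Students will add EDTA, ethanol-precipitate, and redissolve in 7 M urea buffer without extra salt. Each pair will heat its tube at 90 °C for five minutes beside a ready gel and load immediately.

Before anyone claims activity, we will label the two sides of the cleavage site differently and look for both fragments.

I will keep the cleanup, and save time by casting gels beforehand and letting the precipitation sit in the freezer between sessions.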